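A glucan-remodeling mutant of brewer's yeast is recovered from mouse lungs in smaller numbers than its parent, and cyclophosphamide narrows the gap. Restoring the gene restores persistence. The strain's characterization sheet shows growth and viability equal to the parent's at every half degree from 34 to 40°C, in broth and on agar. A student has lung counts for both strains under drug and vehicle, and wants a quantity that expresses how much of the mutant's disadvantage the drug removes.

Use the ordinary strain-by-treatment interaction on log10 counts. It follows from how the burdens develop.

Suppose a population starts at N0, grows at rate g and is cleared by the host at rate k. After time t, log10 N = log10 N0 + (g − k)t/2.303. With equal inocula, the deficit of mutant m relative to parent p is:

D = [(gp − gm) + (km − kp)]t/2.303.

The interaction, D(vehicle) − D(drug), therefore combines changes in relative growth with changes in relative clearance.

That combination causes trouble when a mutant grows normally at 37°C but fails near 38°C. Mice approach that temperature nightly, and cyclophosphamide can cool them by about 1°C, shrinking the growth term with no change in clearance.

Here, growth and viability match from 34 to 40°C, which spans both normal and cooled mice. Cooling should therefore contribute nothing to the difference. Estimate each D as mean log10 parent burden minus mean log10 mutant burden, subtract, and report a confidence interval. A positive value supports immune control, with the usual allowance for other drug effects.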